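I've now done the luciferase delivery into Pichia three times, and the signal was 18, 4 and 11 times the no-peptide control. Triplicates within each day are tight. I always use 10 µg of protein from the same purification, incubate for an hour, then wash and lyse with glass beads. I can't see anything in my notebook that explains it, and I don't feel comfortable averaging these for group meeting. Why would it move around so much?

My best guess is that the cells differed between days. Tight triplicates point to something shared by a whole run, and Pichia's wall changes with growth phase, which can affect both uptake and bead breakage. Overnight cultures that look identical in a notebook can be at quite different stages.

First, though, look at the raw counts. If the peptide samples are steady and the no-peptide control moves, the variation is in your denominator. A control near instrument background, or carrying a little leftover enzyme, can easily swing a ratio fourfold. In that case, standardise the washes and report blank-subtracted signal per mg of lysate protein.

If the peptide samples move, fix the inoculum and harvest at the same density, say an OD600 just below 1 after at least two doublings, with equal cell numbers per reaction. Wash the cells into the same buffer each time too, since suspension buffer strongly affects Xfect peptide delivery in Candida utilis and may matter in Pichia. Next I'd suspect the complexes and enzyme, so use single-use aliquots and keep the mixing order, buffer and complexing time constant. Lysis is the other candidate, because bead beating heats samples and firefly luciferase is readily inactivated. Use a measured bead volume and 30-second bursts, with a minute on ice between them.

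The quickest test is to treat cultures at OD600 0.5, 1.5 and 5 on one day, matched for cell number, with one batch of complexes. If that recreates the spread, you have your likely cause. Also assay the input enzyme each day, and spike some into untreated cells before beating to measure losses. A trypsin wash before lysis will show how much signal is merely stuck outside.

For group meeting, show all three days as separate points with their controls. The signal rose every time, by 4 to 18 times, with a geometric mean of about 9. That is a consistent direction with an uncertain size, and perfectly presentable.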